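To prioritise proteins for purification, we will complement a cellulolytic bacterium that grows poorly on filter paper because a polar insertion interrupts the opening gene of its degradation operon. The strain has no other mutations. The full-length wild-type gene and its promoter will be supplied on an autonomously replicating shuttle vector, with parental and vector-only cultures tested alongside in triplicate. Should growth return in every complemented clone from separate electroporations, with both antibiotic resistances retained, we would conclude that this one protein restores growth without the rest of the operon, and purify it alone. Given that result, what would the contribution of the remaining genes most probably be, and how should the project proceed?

If the insertion is polar, your mutant lacks the downstream products as well as the first protein. Restored growth would therefore mean either that those products are dispensable or that their expression has come back, so I want to know how easily the second could happen.

Simple excision of the insertion should usually remove its resistance, which you would still have. A vector effect or an unrelated suppressor should also appear in the vector-only cultures. Leaky downstream transcription is possible, but then those genes would still be contributing.

What the empty vector lacks is homology to the operon. Your construct carries the promoter and the entire gene, and a single crossover on the downstream side of the insertion would place that promoter and an intact gene directly ahead of the remaining genes. The interrupted copy and the vector would both stay in the chromosome, preserving both resistances. Autonomous replication doesn't prevent this, although it may make integrants less stable.

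Would it happen in every clone? Even at an assumed frequency of one in a hundred thousand, an inoculum of a hundred million cells would contain a thousand recombinants. Filter paper then selects for them, and a tenfold expansion takes little more than three doublings, so they could take over in about seventeen. Separate electroporations would give the same result each time, which means reproducibility cannot distinguish the explanations.

I think the remaining genes most probably still contribute, with their expression restored by plasmid integration, though growth alone cannot establish that. Before committing to one protein, test cells recovered from the filter paper by PCR for the junction between the vector and downstream chromosome, and measure downstream transcripts against mutant and wild type. Purify it alone only if integrants are absent and those genes remain silent. Otherwise, keep the downstream proteins on your list.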